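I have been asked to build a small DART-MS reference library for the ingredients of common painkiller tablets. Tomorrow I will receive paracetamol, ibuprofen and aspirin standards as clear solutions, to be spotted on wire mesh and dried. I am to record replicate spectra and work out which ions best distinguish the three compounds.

Does anything here need containing? With an actual tablet I would use a clamped filter-paper cone, since a bare one can crack in the hot gas and contaminate later runs. Loose powder would need one too. But my samples will be clear standards dried on mesh, with no solid pieces to break up, so a cone is unnecessary.

I will spot each standard separately, let the solvent evaporate and run the mesh uncovered with solvent blanks between compounds. The distinguishing ions that recur across replicates will go into the library.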